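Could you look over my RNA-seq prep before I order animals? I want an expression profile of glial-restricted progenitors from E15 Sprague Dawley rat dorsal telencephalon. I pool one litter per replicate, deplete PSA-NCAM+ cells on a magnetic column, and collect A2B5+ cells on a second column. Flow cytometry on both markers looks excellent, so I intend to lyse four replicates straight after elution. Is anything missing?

Add a week of selective culture before lysis. In this tissue, postmitotic neurons are also A2B5+/PSA-NCAM−, and they make up roughly four fifths of the eluate. Your flow check counts them as progenitors, and another column would keep them. They do, however, attach weakly and survive poorly in progenitor medium.

1. Stain some eluate for βIII-tubulin. The negative fraction times the total count estimates your progenitor yield.
2. Plate the rest on fibronectin/laminin in serum-free DMEM/F12 with N2-type supplements and 10 ng/mL bFGF at 37°C. Serum would induce astrocytes, and replacing bFGF with PDGF-AA would favor neurons.
3. Grow every replicate for about seven days on the same schedule, passaging twice and discarding floating cells.
4. Stain a sister well. Finding no βIII-tubulin in 300 cells puts neurons below about 1% with 95% confidence.
5. Rinse and lyse, reserving cells to confirm that they differentiate into glia but not neurons.

Report the profile as culture-expanded, because nobody should assume the transcriptome is unchanged after that week.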